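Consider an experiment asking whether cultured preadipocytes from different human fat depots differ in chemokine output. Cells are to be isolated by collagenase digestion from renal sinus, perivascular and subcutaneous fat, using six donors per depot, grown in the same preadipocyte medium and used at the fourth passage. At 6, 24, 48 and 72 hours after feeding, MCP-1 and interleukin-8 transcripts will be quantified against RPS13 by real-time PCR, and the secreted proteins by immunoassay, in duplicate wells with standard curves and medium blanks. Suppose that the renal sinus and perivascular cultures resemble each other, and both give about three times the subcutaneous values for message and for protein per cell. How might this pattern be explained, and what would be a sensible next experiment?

Let's start with what the cultures share. They have had the same medium for four passages, so immediate signals from the surrounding tissue are long gone. Message and protein per cell agree, so a depot difference in RPS13 cannot readily explain the result.

Could we be comparing different mixtures of cells? The digest contains macrophages and endothelial cells, and their starting shares will differ between depots, so that error need not cancel. But macrophages barely divide and resist trypsin, while endothelial cells generally compete poorly in preadipocyte medium. If 1% of cells remained as contaminants, each would need roughly 200 times the subcutaneous output per cell to triple the total, for both chemokines and across donors. Preadipocytes make plenty of both themselves, so this is unlikely. We can confirm it cheaply with CD45 and CD31 staining.

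We should also ask who supplied the fat. If the depots come from different operations, donor age or disease could travel with depot. That could contribute, but we have been given no sign of an imbalance, and it would have to raise two depots similarly and survive weeks of culture. Paired samples would settle it.

Our best reading is therefore that preadipocytes retain a depot-specific programme, through developmental origin or lasting epigenetic conditioning. Renal sinus fat surrounds the renal vessels, so it makes sense that it behaves like perivascular fat, with greater chemokine transcription or message stability driving greater secretion. Next, we could take renal sinus and subcutaneous cells from the same donors and apply their conditioned media, matched for cell number, in monocyte and neutrophil migration assays, with and without antibodies neutralising MCP-1 and interleukin-8. That would tell us whether the threefold difference actually recruits more leukocytes.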